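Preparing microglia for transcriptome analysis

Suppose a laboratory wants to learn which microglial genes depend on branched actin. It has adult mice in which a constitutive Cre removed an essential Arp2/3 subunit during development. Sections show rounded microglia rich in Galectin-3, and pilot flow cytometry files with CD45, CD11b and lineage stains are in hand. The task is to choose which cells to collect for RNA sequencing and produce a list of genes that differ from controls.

The gene list depends above all on the sort gate. Inflammation teaches us to expect reactive microglia to gain CD45 and CD11b, but identity markers can fall while activation markers rise. After developmental Arp2/3 loss, the cells can remain CD45-low while a subset loses much of its CD11b. A conventional gate discards that subset and makes the mutant seem more normal than it is.

1. Prepare Cre-only controls alongside the mutants. Plan for low CD45 unless you have independent evidence of a rise.
2. Select live, single CD45-positive cells, and remove those bearing CD3, CD19, Ly6C or Ly6G. Do not demand P2RY12 or TMEM119, since both may decline.
3. Display the full CD11b range before choosing any threshold. Find background with a fluorescence-minus-one tube, which contains every stain except CD11b.
4. If the CD45-low band holds two populations, gate each. Record low/(low + high) for every animal, with CD45 and CD11b intensities per gate. An overall median would hide the division.
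5. For bulk sequencing, collect both populations separately. For single-cell sequencing, collect all CD45-positive cells and assign identities afterward. Cells with reduced Itgam, the gene for CD11b, can be the most altered, with high Apoe and Ms4a7 and particularly weak homeostatic gene expression.
6. Confirm the loss in sections, where dissociation cannot explain it. Validate IBA1 against nuclear PU.1 in both genotypes, then score CD11b among IBA1-positive cells. If IBA1 is unreliable, use parenchymal PU.1-positive cells. The tissue and flow proportions need not match, because sensitivity differs.

Support for this pattern is limited to one knockout model, so look for it in the pilot files before sorting. When interpreting the gene list, remember that Ms4a7 also marks border-associated and monocyte-derived macrophages, so claims about origin need fate mapping. Reduced TGF-β signaling may also appear, but it is not an established cause.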